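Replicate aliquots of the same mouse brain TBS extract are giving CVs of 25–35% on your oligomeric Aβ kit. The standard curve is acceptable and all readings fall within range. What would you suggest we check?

My first suspect is uneven sampling, because Aβ aggregates settle and stray pellet fragments carry a lot of signal. Please check the following, in order:

- Mix gently before and during aliquoting, and check that first and last aliquots agree. Even a 16,000 g supernatant can be a suspension of large aggregates, probably including diffuse plaque fragments.
- Keep homogenisation and clarification consistent (at least 16,000 g for 20 minutes at 4°C). Re-spin only if pellet has carried over, since extra spins can remove real signal.
- Use low-binding tubes and single-use aliquots with identical thaw histories, as adsorption and refreezing alter oligomer levels.
- Prepare one bulk dilution per sample, pipetting at least 10 µL, and check for uneven washing.

To locate the problem, run six wells from one diluted aliquot alongside six separately prepared aliquots. If only the separate aliquots scatter, handling is responsible. If both do, try a further fourfold dilution, range permitting, to reduce matrix interference. Should CVs remain above 15%, send us your raw readings, plate map and lot number.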